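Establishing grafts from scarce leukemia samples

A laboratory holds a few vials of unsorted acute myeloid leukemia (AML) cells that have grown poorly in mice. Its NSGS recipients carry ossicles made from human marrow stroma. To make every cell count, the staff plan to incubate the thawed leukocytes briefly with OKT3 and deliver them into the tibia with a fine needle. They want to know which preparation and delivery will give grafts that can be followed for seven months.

Inject intravenously whenever OKT3 is the only T-cell control. Use 1 µg per million cells for 15–30 minutes, without washing. T cells placed directly in bone or ossicles can survive this treatment and cause graft-versus-host disease before a slow leukemia establishes. Intravenous AML colonizes ossicles about as well as locally injected AML, even without irradiation. If tibial delivery is essential, physically deplete T cells first. The evidence is thin and results differ between laboratories, so check your own mice monthly, scoring human CD3 separately from myeloid markers in blood.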